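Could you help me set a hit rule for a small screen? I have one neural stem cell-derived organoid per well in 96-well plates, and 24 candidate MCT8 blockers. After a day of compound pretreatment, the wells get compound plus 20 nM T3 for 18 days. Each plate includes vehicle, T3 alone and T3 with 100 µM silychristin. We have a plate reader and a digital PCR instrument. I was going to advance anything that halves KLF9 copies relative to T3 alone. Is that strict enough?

That rule could discard real blockers. Prolonged silychristin with T3 can push KLF9 above T3 alone, as deiodinase inhibition does, and digital PCR will only count that rise more precisely. Score the hormone left in each well instead.

Add organoid-free T3 wells and a control with T3 plus 30 µM iopanoic acid. Collect medium exactly 48 hours after the final complete change and run a T3 ELISA. Calculate depletion = 1 − (T3 with organoid / T3 without organoid).

Accept plates on which silychristin clearly reduces depletion. A rough halving is plausible, but take your hit cutoff from pilot batches of your line. Check size and apoptosis, because a dying organoid also consumes less hormone.

Retest hits in pooled cultures and send the medium for LC-MS/MS of 3,3′-T2 and 3′-T1. If T2 / (T2 + T1) stays near the T3-only value, transport inhibition is the likelier explanation. A share approaching one suggests deiodinase inhibition.

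These patterns rest on limited, high-dose evidence, so confirm that your two reference compounds separate before classifying hits.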